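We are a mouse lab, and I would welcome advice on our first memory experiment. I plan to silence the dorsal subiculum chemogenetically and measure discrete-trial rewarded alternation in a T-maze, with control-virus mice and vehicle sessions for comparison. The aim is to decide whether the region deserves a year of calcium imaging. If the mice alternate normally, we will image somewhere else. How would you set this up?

A quick null result could send you away from a region that matters. In rats, this manipulation produces no clear deficit on the standard task but impairs alternation when the maze is rotated between runs, presumably because rotation stops the animals relying on features of the arms. Mice may or may not follow suit, so compare the two versions directly.

Put a rotatable cross maze in a room with prominent landmarks and pretrain all mice on both. For a rotated trial, give a forced sample from the south, pick up the mouse, and turn the maze 90° or 180°, choosing angle and direction at random. Close the arm now pointing north, release from the one pointing south, and reward the side of the room opposite the sample.

Interleave standard and rotated sessions with identical delay and handling, counterbalance drug order, and test the virus-by-drug interaction in each. Retain rotation if controls perform well above chance and the deficit grows. If the standard task shows it just as plainly, that task will suffice. Choose your imaging target only after running both.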